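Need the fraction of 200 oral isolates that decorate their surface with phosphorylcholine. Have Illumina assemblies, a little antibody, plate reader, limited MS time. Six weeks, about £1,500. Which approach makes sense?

I'd screen all 200 by whole-cell ELISA with TEPC-15, since assemblies only show potential and miscall phase-variable repeats.

Spend two weeks titrating the antibody, starting around 1:1,000, and searching assemblies for licABCD and pptA. Grow isolates in choline-containing medium, coat washed cells at OD600 0.2, block with BSA and detect with anti-mouse IgA HRP. Duplicates plus secondary-only wells need about eight plates and, at 50 µl per well, roughly 25 µl of antibody. Put pneumococcus and a known negative on each plate.

By week five, retest positives and gene-positive negatives from fresh cultures, confirming specificity by competition with free phosphorylcholine. Use dot blots for poor coaters, and save MS for about five surprising isolates.

Reagents should fit your budget. Report the fraction positive under those growth conditions, with its confidence interval (at most about seven points either way).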